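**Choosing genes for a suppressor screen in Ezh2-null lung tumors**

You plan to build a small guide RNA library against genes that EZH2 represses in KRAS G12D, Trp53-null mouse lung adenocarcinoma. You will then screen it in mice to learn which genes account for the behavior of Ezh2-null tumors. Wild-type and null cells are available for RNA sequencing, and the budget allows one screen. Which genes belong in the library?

The usual first move is to sequence both genotypes from culture dishes and take the top upregulated genes, reassured by the Hox genes among them. That spends guides on genes that are off in the animal. In this cancer, Ezh2 deletion raises Hox expression in monolayers, but Hox stays silent in tumoroids and tumors, and many expression signatures move in opposite directions. Build the list as follows.

1. Grow each genotype as tumoroids, which match tumors better. Start with roughly 5000 cells per 24-well Transwell insert in a 1:1 mix of supplemented DMEM/F-12 and growth factor-reduced Matrigel. Allow for their being harder to expand than monolayers.
2. Replace the 500 µL of lower-chamber medium every other day for 10–14 days, and confirm excision by PCR.
3. Sort cancer cells from wild-type and null tumors and extract their RNA without culturing them. These samples tie the library to the setting in which you will screen it.
4. Sequence the RNA and compare null with wild-type separately in tumoroids and in sorted cells.
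5. Use Foxp2 as the positive control, since it rises in tumors and in both culture formats. Silent Hox genes are no reason to reject a sample.
6. Take genes with a log fold change above 0.5 and an FDR below 0.05 in both comparisons. Expect only a handful.
7. Keep those that lose at least half their H3K27me3, the repressive mark EZH2 deposits, by spike-in-normalized ChIP.
8. Restore wild-type or catalytically inactive EZH2 in null cells. A gene repressed through catalysis should fall again only with the wild-type enzyme.

Order guides against the few genes that come through these steps, and leave the monolayer-only hits out of the library even if there is room for them.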